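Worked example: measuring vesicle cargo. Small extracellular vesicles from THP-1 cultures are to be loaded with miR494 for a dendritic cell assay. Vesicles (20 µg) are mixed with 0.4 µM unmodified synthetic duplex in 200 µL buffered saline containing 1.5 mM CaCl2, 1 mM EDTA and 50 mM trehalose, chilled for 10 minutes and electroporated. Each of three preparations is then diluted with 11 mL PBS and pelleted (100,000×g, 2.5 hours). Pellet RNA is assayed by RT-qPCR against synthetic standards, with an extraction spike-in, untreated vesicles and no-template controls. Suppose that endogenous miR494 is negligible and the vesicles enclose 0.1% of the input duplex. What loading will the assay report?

The assay will report more than the true 0.1%, probably by severalfold or more, although the exact figure cannot be predicted.

The input is 0.4 µM × 200 µL, or 80 pmol, so the enclosed cargo is only 80 fmol. Could the RNA left outside contribute a comparable amount? Just 0.1% of it needs to reach the extraction to double the result. Leaving roughly 20 to 50 µL of the 11.2 mL supernatant on the pellet and tube wall would carry over about 0.2 to 0.4% of the input, already more than the cargo.

Duplex can also adhere to vesicle surfaces, and electroporation can produce RNA aggregates that pellet at 100,000×g, particularly with aluminium electrodes. EDTA can reduce this aggregation, but cannot be assumed to eliminate it, especially with calcium in excess. Extraction then pools external and enclosed RNA. The spike-in, untreated vesicles and no-template controls cannot distinguish them, and all three preparations share the bias.

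To measure loading, treat the vesicles with a nuclease that digests duplex RNA, with and without detergent, and inactivate it before extraction. Also process duplex electroporated without vesicles, since aggregates may resist digestion, and an unpulsed mixture of vesicles and duplex. Count as cargo only the signal above these backgrounds that survives nuclease alone and disappears when detergent is added.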